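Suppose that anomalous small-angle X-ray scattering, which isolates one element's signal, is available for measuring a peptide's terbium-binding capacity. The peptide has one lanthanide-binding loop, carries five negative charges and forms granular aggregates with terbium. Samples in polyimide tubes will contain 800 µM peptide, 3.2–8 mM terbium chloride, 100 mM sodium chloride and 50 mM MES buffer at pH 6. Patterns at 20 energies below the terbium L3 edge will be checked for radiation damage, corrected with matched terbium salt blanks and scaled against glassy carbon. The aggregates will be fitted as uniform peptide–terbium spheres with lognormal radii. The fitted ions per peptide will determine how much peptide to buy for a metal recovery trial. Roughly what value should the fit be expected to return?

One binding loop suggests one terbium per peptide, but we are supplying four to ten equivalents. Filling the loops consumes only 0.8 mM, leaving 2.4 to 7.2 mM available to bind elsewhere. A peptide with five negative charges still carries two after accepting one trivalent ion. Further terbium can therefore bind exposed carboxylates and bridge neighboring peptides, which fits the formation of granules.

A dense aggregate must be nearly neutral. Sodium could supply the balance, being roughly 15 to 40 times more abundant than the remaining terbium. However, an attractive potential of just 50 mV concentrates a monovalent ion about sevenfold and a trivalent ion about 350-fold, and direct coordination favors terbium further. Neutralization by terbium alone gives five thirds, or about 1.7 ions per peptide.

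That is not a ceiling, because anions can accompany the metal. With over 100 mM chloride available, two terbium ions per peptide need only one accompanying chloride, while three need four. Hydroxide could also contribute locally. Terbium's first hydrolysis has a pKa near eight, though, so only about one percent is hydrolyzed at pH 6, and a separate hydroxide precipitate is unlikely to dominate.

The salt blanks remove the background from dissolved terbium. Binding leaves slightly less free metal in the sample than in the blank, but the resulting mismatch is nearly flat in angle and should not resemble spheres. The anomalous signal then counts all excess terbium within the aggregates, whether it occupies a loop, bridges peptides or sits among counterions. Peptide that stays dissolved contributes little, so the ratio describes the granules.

Does all the terbium in a granule belong to peptide, though? With up to ten equivalents present, the granules might also accumulate terbium chloride. A blank has no granules and cannot subtract that, while a uniform peptide–terbium sphere must credit every ion to peptide. Neutral salt also escapes our charge-balance estimate.

The size of this error had to be measured experimentally and does not follow from our concentrations. Such fits can overstate binding roughly tenfold. The evidence is narrow, and accumulated salt is an inferred explanation. A quick test is to multiply the fitted ratio by the aggregated peptide concentration: twenty ions with full aggregation would require 16 mM terbium, twice our highest addition.

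We should expect an inflated value, possibly around twenty, with only about two ions truly bound. I trust the direction more than the magnitude. We should fit a separate terbium chloride phase alongside the complex and water, take the ratio from the complex alone, and confirm it by analyzing washed pellets before buying peptide.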